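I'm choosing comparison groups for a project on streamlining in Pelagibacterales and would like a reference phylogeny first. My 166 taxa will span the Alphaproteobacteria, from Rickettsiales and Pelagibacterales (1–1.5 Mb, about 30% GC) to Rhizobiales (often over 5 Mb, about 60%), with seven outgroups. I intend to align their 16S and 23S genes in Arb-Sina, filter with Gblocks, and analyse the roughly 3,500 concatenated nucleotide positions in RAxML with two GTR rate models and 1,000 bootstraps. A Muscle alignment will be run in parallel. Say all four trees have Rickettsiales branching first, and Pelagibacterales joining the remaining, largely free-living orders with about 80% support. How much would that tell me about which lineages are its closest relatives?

Shared AT richness could draw Pelagibacterales towards Rickettsiales, because GTR assumes one base composition throughout the tree. However, structural constraints keep rRNA composition much narrower than that 30–60% genomic range, and your trees would separate the two despite any pull. The bias therefore wouldn't explain this grouping, although it could leave Pelagibacterales too near its base. Support of 80% is moderate, and four analyses of the same genes are not independent confirmations.

You would have reasonable evidence that its closest relatives lie among the largely free-living orders, without identifying a particular sister order. Draw your comparison groups from several of those, treating Rickettsiales as a separate case of genome reduction.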